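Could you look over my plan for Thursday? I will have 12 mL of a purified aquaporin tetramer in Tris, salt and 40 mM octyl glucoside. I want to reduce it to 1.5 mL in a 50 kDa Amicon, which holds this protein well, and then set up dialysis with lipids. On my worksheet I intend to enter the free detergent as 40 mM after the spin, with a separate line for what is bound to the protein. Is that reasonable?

Yes, 40 mM is the right entry for your buffer.

That assumption fails with some other detergents. Dilute dodecyl maltoside, for example, roughly triples when protein-free buffer is concentrated four- to fivefold in the very device you are using, although it passes a Vivaspin with the same rating. With such a detergent, you would need to measure what remains before working out the lipid mixture.

You are using octyl glucoside, whose small micelles pass both the 50 kDa Amicon and the 50 kDa polyethersulfone Vivaspin almost completely. An eightfold spin will leave the free concentration essentially where it began, so there is no reason to change devices or add a calibration run.

Spin to 1.5 mL and measure the protein as usual. The free detergent amounts to 40 mM × 1.5 mL = 60 µmol, or about 17.5 mg. Keep your separate line for bound detergent, which stays with the aquaporin and is usually under 2 g per gram of protein. Add the two in the same units and go ahead with the dialysis on Thursday.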